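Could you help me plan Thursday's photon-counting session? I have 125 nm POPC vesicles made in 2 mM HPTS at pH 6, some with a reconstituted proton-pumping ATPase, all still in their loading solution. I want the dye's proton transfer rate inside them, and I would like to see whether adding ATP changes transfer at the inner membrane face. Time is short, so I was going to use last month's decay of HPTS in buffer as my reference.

Your decay will sum the light from every protonated HPTS molecule you excite, and at present nearly all of those are outside the vesicles. It will look like bulk water, around 9 ns⁻¹, whatever happens within. The enclosed dye is likely to be about half as fast, apparently because it interacts with the surrounding lipid.

Run a gel-filtration column on Thursday itself, and make loaded vesicles without enzyme your reference. Against your old buffer trace, simple encapsulation would look like an ATPase effect. Record fresh free dye and an unfiltered aliquot in matching buffer too. If filtering brings no slowing, suspect leaks or carryover.

Use 400 nm excitation and 440–470 nm detection. Reconvolve the early decay with your instrument response, letting the rate move from 5 ns⁻¹ within 2–12 ns⁻¹, and keep the tail separate. That starting figure is not well established, so rely on your own control.

For the membrane face, obtain lipid-tethered HPTS. The soluble dye can stay unchanged while surface transfer speeds up severalfold, so no response to ATP would settle little.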